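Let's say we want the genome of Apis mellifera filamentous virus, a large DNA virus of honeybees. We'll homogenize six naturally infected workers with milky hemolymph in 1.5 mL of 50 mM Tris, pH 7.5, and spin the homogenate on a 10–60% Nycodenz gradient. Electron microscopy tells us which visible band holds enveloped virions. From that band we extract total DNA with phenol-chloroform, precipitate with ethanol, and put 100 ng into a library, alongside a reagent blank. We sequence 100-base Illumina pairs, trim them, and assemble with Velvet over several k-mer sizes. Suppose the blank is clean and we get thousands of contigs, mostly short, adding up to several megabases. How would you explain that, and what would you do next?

Let's start with the sizes. This virus has a genome of roughly half a megabase, so several megabases is far too much. We could get some inflation from sequencing errors at very high depth, or from viral variants among six bees. But those should mostly produce near-duplicate contigs that collapse onto the same sequence, and are less likely to explain the whole excess.

Now let's work back through our controls. The clean blank argues against reagent contamination, but it never contained a bee. Electron microscopy shows that virions are in the band, but not what fraction of the DNA is theirs. We homogenized whole workers, including nuclei, mitochondria, gut bacteria and pollen, and then extracted total DNA without a nuclease step. Chromatin, membrane-bound debris and microbes can all travel with that band.

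Would there be enough to matter? One bee genome, at roughly 230 Mb, weighs as much as about 500 viral genomes, and a single gut bacterium contributes a few megabases. Even if most reads are viral, a modest foreign fraction could yield thousands of short, shallow contigs. That is just what we see.

So we most likely have a mixed assembly of virus plus bee and microbial DNA, with the viral genome quite recoverable. We should plot contig coverage against GC content and classify contigs against bee, microbial and viral sequences. With such heavy infections, we expect the virus to form a high-coverage group totalling about 0.5 Mb. We remove clear contaminants, keep unassigned contigs with matching coverage because many viral genes lack homologues, and reassemble those reads at roughly 100-fold depth. We then check joins with read pairs and PCR. If viral coverage is poor, we repeat the preparation with filtration checked for virion recovery and DNase treatment before lysis, adding long reads if repeats remain unresolved.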